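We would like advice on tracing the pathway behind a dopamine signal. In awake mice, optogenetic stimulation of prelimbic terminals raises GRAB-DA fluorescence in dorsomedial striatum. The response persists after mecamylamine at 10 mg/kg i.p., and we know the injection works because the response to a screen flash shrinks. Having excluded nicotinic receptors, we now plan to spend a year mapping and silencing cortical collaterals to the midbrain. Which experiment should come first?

Your positive control is a visual response, whereas your conclusion concerns an optogenetic one. Injected mecamylamine can suppress the first and spare the second, even when applying it in the striatum would remove more than half of that optogenetic signal. Nicotinic receptors are therefore still candidates, and testing them locally should come before any tracing.

Add infusion access or prepare new mice with optofluid cannulas, so that stimulation, recording and drug delivery share one site. Collect about 7.5 minutes of trials spaced 30 seconds apart, infuse 0.6 µL of mecamylamine (2 µg/µL in sterile saline) over 10 minutes, and repeat the trials. Express the later peak as a percentage of the earlier one, and compare it with counterbalanced saline sessions in the same animals.

A loss beyond that seen with saline points to a striatal nicotinic contribution, provided evoked acetylcholine persists. That check matters because concentrated mecamylamine can inhibit NMDA receptors too. Collaterals might explain whatever dopamine remains, but so might incomplete block or muscarinic signaling. Weigh those alternatives before committing the year.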